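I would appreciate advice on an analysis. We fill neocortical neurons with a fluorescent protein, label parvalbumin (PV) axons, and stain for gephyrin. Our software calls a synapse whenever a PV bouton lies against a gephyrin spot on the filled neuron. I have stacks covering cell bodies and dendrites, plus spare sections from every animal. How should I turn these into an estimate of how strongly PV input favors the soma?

Use those spare sections, because the synapse definition needs changing first. Gephyrin is undetectable at roughly a fifth to a third of somatic PV synapses, but only about a tenth of dendritic ones. Your software will therefore understate the preference for the soma.

Stain for VGAT and GABA-A receptor α1 alongside the fill and PV label. Accept a bouton if it touches the neuron, contains VGAT, and lies within 0.15 µm, edge to edge in 3D, of a receptor punctum on that neuron's surface. Never discard it for lacking gephyrin. Set thresholds against background and try several.

Next, shift the receptor channel to estimate accidental matches. Measure the fraction of real synapses you detect separately on somata and dendrites, using a subset identified independently, ideally by electron microscopy. This matters because the completeness of α1 labeling is not established. For each compartment, calculate:

corrected count = (scored count − false positives)/detection rate.

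Take your ratio from those values, and show total and receptor-confirmed contacts for every cell as well.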